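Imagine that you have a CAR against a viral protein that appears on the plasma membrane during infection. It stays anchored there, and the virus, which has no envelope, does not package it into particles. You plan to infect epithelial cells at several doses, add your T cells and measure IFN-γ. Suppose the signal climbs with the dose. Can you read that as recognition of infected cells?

Run the ordinary specificity controls beside your dose series, because the conclusion rests on them. Put your CAR cells on uninfected targets, and put irrelevant-CAR and non-transduced cells on infected targets at every dose. Keep cell numbers and timing equal, and confirm surface expression by staining. Those comparisons tell you whether the response needs both the infection and your receptor.

Now, when would that fall short? It falls short when the antigen also travels on virus particles. Mouse T cells with the M11 CAR against murine cytomegalovirus glycoprotein B make cytokines in a dish when given nothing but purified virions. In that system, a climbing signal could come from cells, particles or both, and you need target-free wells and separate evidence such as staining with lysis.

But look at where our protein is. It stays on the cell and is absent from the particles, so free virus offers this CAR nothing to bind. Go ahead with the standard coculture, and if the signal climbs while the controls stay flat, report recognition of infected cells.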